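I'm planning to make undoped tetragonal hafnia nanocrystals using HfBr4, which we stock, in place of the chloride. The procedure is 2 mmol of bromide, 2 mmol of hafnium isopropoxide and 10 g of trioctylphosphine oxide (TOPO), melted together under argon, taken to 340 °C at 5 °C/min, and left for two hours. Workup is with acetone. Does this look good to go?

I'd question melting everything together and then heating slowly. Nothing makes a reaction wait for the temperature written in the method, and seeds formed on the way there can dictate what grows afterwards.

With the chloride, that procedure delivers monoclinic rods, probably seeded between 200 and 340 °C. Bromide may react at a different pace, so rods are only a suspicion in your case. If they did appear, though, you could easily blame the halide and discard a usable precursor.

What works for the chloride is tipping the premixed solids into TOPO preheated to 340–390 °C. This gives tetragonal dots across that range, a little smaller at 390 °C. Borrow that method for your first attempt. Seal your two powders in a transfer vessel in the glovebox, get the degassed solvent steady at 340 °C, and add them in a single portion with fast stirring and an argon counterflow. Shield the flask and vent the corrosive, flammable fumes into the hood. Then compare it with a ramped batch by diffraction and low-dose TEM. If bromide behaves like chloride, hot addition should give tetragonal dots with an aspect ratio near 1.3, and the ramp should give rods.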